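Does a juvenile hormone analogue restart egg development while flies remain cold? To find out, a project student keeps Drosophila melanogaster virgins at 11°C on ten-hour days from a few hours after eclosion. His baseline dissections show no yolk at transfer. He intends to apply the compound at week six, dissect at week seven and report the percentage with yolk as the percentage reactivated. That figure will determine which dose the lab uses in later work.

Locate the strain's deepest arrest in untreated females before choosing a treatment date.

Question 1. How should he locate it?

He should dissect four independent groups of ten at weeks 0, 1, 2, 3, 4, 6 and 9, scoring females as positive if any chamber has reached stage 8. Yolk typically shows in roughly half within two weeks, is scarcest around week three and reappears in about half by weeks six to nine. That timing is not widely confirmed, so his own curve takes priority.

Question 2. Why could his original plan select a useless dose?

By week seven, many females have resumed making yolk on their own. An inactive dose could appear to reactivate about half of them. His yolk-free baseline describes immature ovaries and says nothing about their state at treatment.

Question 3. How should he estimate the compound's effect?

He should treat a fresh cohort at the minimum, alongside solvent-treated siblings, keep both cold and dissect them together. The effect is the treated fraction with yolk minus the control fraction. This subtraction allows for spontaneous resumption during the assay.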